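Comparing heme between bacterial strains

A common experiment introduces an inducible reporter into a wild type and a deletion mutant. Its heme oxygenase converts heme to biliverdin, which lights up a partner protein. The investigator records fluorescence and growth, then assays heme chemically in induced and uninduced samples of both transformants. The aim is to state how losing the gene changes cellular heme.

This design lacks cells without the reporter. An uninduced promoter can still produce some oxygenase, which may disturb the two genotypes unequally. A deficit can therefore pass every check above, in normally growing cells, and become an excess when the reporter is absent.

1. Culture each genotype with induced reporter, uninduced reporter and empty vector, using the same medium, heme supply and harvest time.
2. Determine heme chemically and normalize to biomass.
3. Calculate R = mutant / wild type for each condition. Only the empty-vector R describes the deletion alone.
4. Calculate log(R with reporter) − log(R without), with a confidence interval from biological replicates. A clear departure from zero indicates dependence on the construct.
5. Blot uninduced cells for tagged oxygenase.
6. Verify the empty-vector result by both pyridine hemochrome and porphyrin fluorescence, subtracting an unheated blank from the latter. Report disagreement as unresolved.

Evidence for reversal is limited, and leakage is an unproven explanation. The reporter remains useful for screening, but each conclusion about a gene needs this comparison.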